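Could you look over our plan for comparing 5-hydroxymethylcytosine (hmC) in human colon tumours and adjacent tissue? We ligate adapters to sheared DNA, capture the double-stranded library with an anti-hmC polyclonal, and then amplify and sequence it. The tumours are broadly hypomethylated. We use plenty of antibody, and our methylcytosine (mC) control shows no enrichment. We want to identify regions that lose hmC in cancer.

Ordinarily, fewer reads are taken to mean less hmC, but duplex capture can also depend on the cytosine opposite it. Even plentiful antibody may bind hmC/mC and hmC/hmC while overlooking hmC/C, so lost methylation could masquerade as lost hmC. Your mC control cannot reveal that.

Fully denature the libraries before capture and include an IgG control, accepting that pairing information disappears. Only one polyclonal is the basis for this concern, so check yours by titrating it against otherwise identical hmC/mC and hmC/C duplexes and comparing the fractions bound.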